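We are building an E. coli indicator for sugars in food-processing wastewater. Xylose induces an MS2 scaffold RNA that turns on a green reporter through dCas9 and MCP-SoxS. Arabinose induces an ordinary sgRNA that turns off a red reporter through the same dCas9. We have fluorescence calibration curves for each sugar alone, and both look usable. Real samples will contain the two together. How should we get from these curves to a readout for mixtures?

Most people would first read each colour against its single-sugar curve. Here that could make xylose look scarce whenever arabinose is present. An ordinary sgRNA appears to outcompete MS2 scaffold RNA for dCas9, and it can remove much of the green signal without ever binding the green gene. I would fix the strain before calibrating it.

1. Put the red-targeting spacer on the same scaffold as the activator, such as b2 with one 3′ MS2 hairpin. This change matters most, because it should let the guides load on similar terms. A shorter spacer or extra dCas9 offers only partial relief, and high dCas9 levels are toxic.

2. Set each guide's job by its position. Keep the green guide about 81 bases upstream of the transcription start. Place the red guide downstream of its promoter, where it still represses although it recruits SoxS.

3. Express enough MCP-SoxS to serve both RNAs. Modelling suggests that raising it increases background as well as signal, so follow your sugar-free blank.

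4. Use tight promoters and keep guide levels moderate across your sugar range. Even matched guides can fill the available dCas9.

5. Measure both colours with no sugar, each sugar alone and both together. Confirm that red falls enough with your chosen target site.

6. Repeat with a strain whose repressing guide has no binding site. Arabinose should leave xylose-driven green unchanged. If green falls, lower that guide's expression and recheck red repression. Include a strain lacking that guide, since the sugars can also affect each other's uptake and promoters. If activation is weak without arabinose only when the repression site is present, suspect leak.

The explanation rests on a qualitative model, and mixed scaffolds have worked in some laboratories, so let these controls show how much it matters in your cells. Once they pass, make new calibration curves and validate them with known mixtures in wastewater.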